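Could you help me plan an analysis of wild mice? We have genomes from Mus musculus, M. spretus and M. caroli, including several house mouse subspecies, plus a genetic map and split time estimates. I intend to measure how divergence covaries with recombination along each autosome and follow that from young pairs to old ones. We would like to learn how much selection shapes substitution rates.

Analyse every autosome twice, once entire and once using only its central half. There is a great ape chromosome on which the covariance is positive and grows with split time overall, yet is negative and declines in the centre, because highly recombining, fast-diverging ends mask the interior. Not every lab finds this, and for mice it is only a reason to look.

Calculate dXY and recombination in 1 Mb windows, take their covariance for each pair in both regions, and regress it on split time. Do likewise for exon density. Bootstrap genomic blocks for slope intervals, applying each draw to all pairs, since they share ancestry and windows. Then try keeping the central 60%. Call it a reversal only when the interior intervals remain negative and the entire chromosome's interval is positive. One that straddles zero settles nothing.

Even a firm negative slope would not measure selection, since lower mutation rates in highly recombining interior windows might produce it too. Present both slopes as divergence patterns, and reserve the selection claim for independent evidence.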